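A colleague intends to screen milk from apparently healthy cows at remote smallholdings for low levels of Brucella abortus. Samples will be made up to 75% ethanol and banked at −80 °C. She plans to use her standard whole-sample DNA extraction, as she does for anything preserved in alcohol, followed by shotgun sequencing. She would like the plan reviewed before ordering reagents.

The extraction is the part to change. A whole-sample preparation spends most reads on the cow and can miss a light shedder. Alcohol preservation does not force that choice: with HostZERO host depletion, sequencing detects B. abortus at a few tens of cells per mL in cow's milk banked exactly as she proposes.

She should keep the samples appropriately contained until inactivated, collect the pellet from 1 mL of milk equivalent at 16,000 × g, and suspend it in 200 µL of PBS. The kit protocol follows, with the mill precooled and run at 50 Hz for 3 minutes.

Her budget should not assume the roughly tenfold to thousandfold enrichment obtained in raw milk, since preserved milk lacks an equivalent sequencing comparison. It should cover libraries from negative milk and kit blanks, because hands-on experience warns that apparent Pseudomonadaceae enrichment can come from the kit. If other bacteria interest her, she should save untreated aliquots and validate those targets separately. I recommend keeping the storage plan and ordering the depletion kit.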